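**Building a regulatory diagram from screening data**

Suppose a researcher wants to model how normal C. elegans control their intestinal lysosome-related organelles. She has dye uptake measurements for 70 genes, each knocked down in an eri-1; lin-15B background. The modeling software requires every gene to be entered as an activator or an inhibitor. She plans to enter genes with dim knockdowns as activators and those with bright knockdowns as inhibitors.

The measurements come from sensitized animals, whereas the diagram describes wild type. Deeper depletion, or silencing in neurons, could give a few genes the opposite sign, and rescaling cannot repair those arrows. How often this happens is poorly established.

She should first measure log2(knockdown/own-strain control) in both backgrounds together. Genes whose confidence intervals repeatedly occupy opposite sides of zero form a separate class. For these, she should dilute the RNAi in sensitized animals to test depth, then compare gut and neuronal knockdown if the disagreement persists. Their arrows stay unsigned until mutants or tissue-specific rescue settle them.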